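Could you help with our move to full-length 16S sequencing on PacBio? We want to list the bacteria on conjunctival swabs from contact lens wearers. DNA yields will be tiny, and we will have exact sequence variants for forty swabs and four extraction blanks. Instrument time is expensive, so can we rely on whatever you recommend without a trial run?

Only partly. You can rely on this much: minor contaminants appear intermittently, so subtracting blanks leaves false positives. That scatter originates before or during PCR, and changing sequencers won't remove it. The numerical cutoffs come from clustered MiSeq reads and need testing on your variants.

Split a blank extract five ways before amplification and look for a shared dominant contaminant, which is not guaranteed. If there is one, remove tiny features (provisionally under 50 reads) and list each control's five commonest contaminants. The highest of these within a swab defines C.

Accept variants exceeding C. Treat those from 0.2 × C to C as likely only when missing from all blanks. Drop the remainder, sacrificing some real ones.

Wherever that reference is missing, quantify load. If it is low, believe only variants that repeat across PCRs and aren't explained by controls.

Run a small pilot first. Plot blank variants relative to their replicate's top contaminant, replace 0.2 with the point where sporadic variants climb steeply, and confirm it on a diluted, staggered mock community before committing the swabs.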